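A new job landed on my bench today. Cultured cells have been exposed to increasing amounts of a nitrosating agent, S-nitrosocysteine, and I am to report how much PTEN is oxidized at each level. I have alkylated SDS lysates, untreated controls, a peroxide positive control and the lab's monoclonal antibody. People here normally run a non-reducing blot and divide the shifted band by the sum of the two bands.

That division only works if the antibody sees both forms equally well. With this agent, the reduced band can disappear while little shifted band appears, probably through epitope masking. Whatever goes unseen is absent from both the top and bottom of the fraction, so extensive oxidation could look slight. A good peroxide lane won't tell me otherwise. I should measure what leaves the reduced band and then see whether I can bring it back.

1. I'll clear the excess alkylator and make three aliquots of every lysate, including the untreated ones.
2. They get vehicle, 20 mM ascorbate or 20 mM DTT, for 30 minutes in the dark at 25°C. I'll test the ascorbate on a known S-nitrosothiol too.
3. I'll quench in non-reducing sample buffer with 100 mM maleimide and keep matched aliquots on one gel.
4. I'll divide each reduced band by its lane's total-protein stain, calling the vehicle result R and the DTT result T. This choice matters most, because summed PTEN would shrink with the very oxidation I'm measuring.
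5. My main plot will be percent loss = 100 × (1 − R_dose/R_untreated). If DTT recovery is complete, I can add percent reversibly oxidized = 100 × (1 − R/T), which includes basal oxidation.

T ought to be flat across doses. A decline would make me suspect degradation, lost cells, irreversible oxidation or unfinished reduction. If DTT restores the band and ascorbate doesn't, a disulfide is likely, while ascorbate rescue would suggest an S-nitrosothiol. I can't infer the product from the reagent, since S-nitrosothiols readily react with thiols to give disulfides.

The evidence comes from one monoclonal in rat smooth muscle cells, with the cysteines unmapped. These percentages aren't calibrated occupancies, and they miss changes affecting neither mobility nor detection. If my two bands resolve and sum to T at every dose, I can keep the lab's usual calculation.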